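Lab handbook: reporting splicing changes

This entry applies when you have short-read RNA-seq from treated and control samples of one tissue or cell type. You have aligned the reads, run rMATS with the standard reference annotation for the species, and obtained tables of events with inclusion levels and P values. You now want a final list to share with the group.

People usually just tighten the P cutoff, which can leave nonexistent events standing. rMATS builds events from annotation, so unexpressed isoforms can add many significant calls, both real and false.

1. Pool conditions, so that genuine switches survive checking.
2. Verify each path separately, because P only tests changing counts. Use long reads or require split reads at every defining junction.
3. Count both cassette inclusion junctions individually, because sums hide zeros.
4. Keep supported calls, since additions can be real.
5. Confirm important events by RT-PCR, because this screen is unvalidated.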